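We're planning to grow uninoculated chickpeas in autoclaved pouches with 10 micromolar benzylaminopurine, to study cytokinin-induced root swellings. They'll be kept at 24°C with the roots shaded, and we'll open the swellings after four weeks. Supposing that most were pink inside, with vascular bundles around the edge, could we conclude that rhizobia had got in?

You'd be borrowing a diagnostic appearance from ordinary material and applying it to a different state. Features that seemed exclusive often belong also to things nobody originally examined. Primers thought specific to one diatom genus, for example, pick up another in Arctic seas and add a false species to the list.

Your false entry would be infection, and you might discard a perfectly clean experiment. Mature chickpea pseudonodules can have both features without rhizobia. The pigment is unidentified, so don't call it leghaemoglobin.

Cut central sections of the pink swellings and stain with 0.05% toluidine blue at pH 4.4, beside true nodules from separately grown inoculated plants. Infection shows as large central cells with dark purple contents. If several sections show only smaller cells with unstained interiors, score the swelling uninfected.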